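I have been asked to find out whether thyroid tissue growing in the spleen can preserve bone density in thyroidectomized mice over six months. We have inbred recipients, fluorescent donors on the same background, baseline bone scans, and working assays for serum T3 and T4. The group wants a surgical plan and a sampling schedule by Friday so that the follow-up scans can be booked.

The bone question depends on grafts that survive. Otherwise I will spend six months scanning hypothyroid mice.

Fragment size matters most. My instinct is to mince finely for oxygen access, but 0.2 mm pieces tend to vanish within a month, while 0.5–0.7 mm pieces persist. The spleen restores perfusion in about two days, so injury to follicles and capillaries is probably the greater threat. For width d and damage depth t, the intact fraction is about (1 − 2t/d)³. Assuming t is 0.05 mm, I keep 13% at 0.2 mm and 63% at 0.7 mm. That explanation is untested, but I will plan around the largest safe pieces.

1. A week ahead, I will move the spleen under the skin with its vessels intact to ease injection.
2. I will cut each lobe into about three pieces and trim them to 0.7 mm. Anything larger risks bleeding.
3. I will suspend 1.5 mg, roughly four to eight pieces, in 75–100 µL of 0.75% hyaluronic acid.
4. I will inject through a 20G needle. Its bore is about 0.6 mm, but soft tissue deforms, so I will trim no further.
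5. If pilot mice bleed, I will use 0.5 mm pieces and a 23G needle.
6. At four weeks, I will serially section pilot spleens, locate grafts by fluorescence, and count follicles every 50–75 µm, checking colloid, epithelium, and necrosis. Counts dip before rising between weeks two and eight.
7. I will look for normal T3 and T4 at about four weeks. A fall after splenectomy in a separate subset will confirm their source.

Neither the carrier nor moving the spleen is known to be essential. The size evidence is thin and results differ among labs, so I will check two sizes at equal mass before committing the bone cohort.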